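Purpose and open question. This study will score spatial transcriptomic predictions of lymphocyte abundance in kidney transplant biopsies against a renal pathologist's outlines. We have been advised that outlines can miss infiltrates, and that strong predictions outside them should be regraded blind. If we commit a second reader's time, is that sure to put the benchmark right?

No. In breast cancer, outlines can omit infiltrates, turning correct detections into false positives, and regrading recovers real ones without completing the annotation. For kidney, we will treat completeness as unknown.

Outlined regions will remain positive. We will pool unmarked spots predicted above Q3 + 1.5 × IQR with equally many random same-slide spots, plus outlined spots. A second pathologist, blinded to group, predictions and outlines, will grade infiltration 1–3 on 100 × 100 micron H&E crops. We will test whether candidates exceed random spots (one-sided Wilcoxon rank-sum) before counting any as errors.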